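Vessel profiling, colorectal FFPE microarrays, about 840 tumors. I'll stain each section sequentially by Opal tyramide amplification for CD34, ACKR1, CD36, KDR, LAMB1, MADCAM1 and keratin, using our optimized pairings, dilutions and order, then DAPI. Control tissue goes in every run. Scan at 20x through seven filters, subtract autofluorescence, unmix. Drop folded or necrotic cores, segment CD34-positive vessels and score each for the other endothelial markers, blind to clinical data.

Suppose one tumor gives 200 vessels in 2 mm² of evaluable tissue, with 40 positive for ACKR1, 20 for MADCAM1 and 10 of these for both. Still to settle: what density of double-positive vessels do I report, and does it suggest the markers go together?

The counts split into 10 double-positive, 30 ACKR1-only, 10 MADCAM1-only and 150 with neither. Independence would predict 200 × 0.20 × 0.10 = 4 double-positives. MADCAM1 appears on 25% of ACKR1-positive vessels and 6.25% of the rest, giving an odds ratio of 5.

Could seven rounds on one section have created the overlap? That would take substantial antibody carryover or bleed-through between these two channels. Antibodies are stripped between rounds while the tyramide stays bound, the order and pairings are already optimized, and the spectra are unmixed, with control tissue in every run. Systematic carryover would also tend to make one marker shadow the other, yet each often appears alone. I have no reason to discount the counts, and the overlap makes biological sense because both are venular markers.

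I'll report 10 vessels in 2 mm², or **5 double-positive vessels per mm²** (5% of vessels). The markers do tend to go together in this tumor, at 2.5 times the overlap expected by chance.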